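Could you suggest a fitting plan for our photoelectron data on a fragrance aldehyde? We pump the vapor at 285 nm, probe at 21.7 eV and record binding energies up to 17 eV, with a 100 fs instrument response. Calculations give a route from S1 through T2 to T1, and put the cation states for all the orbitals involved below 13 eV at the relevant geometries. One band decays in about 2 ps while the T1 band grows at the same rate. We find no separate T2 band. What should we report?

Fit the ordinary sequential model, report one constant for T1 formation, and say that T2, if it takes part, probably empties faster than it fills.

That reading is unsafe when a probe cannot ionize the intermediate efficiently. Removing the excited electron leaves the original hole behind, so a state with a deep hole needs enough energy to reach a high cation state. Triplets lacking a low-lying singlet counterpart are especially easy to overlook. Your photons, however, carry 21.7 eV, and all the relevant cation states lie below 13 eV. The electron energy, which is the probe energy minus the gap between the excited state and its cation state, exceeds 8 eV in every case. Your recorded window covers those channels too. You can go straight to the analysis.

1. Calibrate the energy axis and subtract the unpumped spectrum, allowing for depletion of the ground-state bands.

2. Integrate the decaying band, the growing band and the depletion separately, keeping their uncertainties.

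3. Fit the S1 population as exp(−t/τ) and the T1 population as 1 − exp(−t/τ), each convolved with your 100 fs response. Include T1 decay if the late delays require it.

4. Let the decay and rise constants vary independently at first. If they agree within error, share one constant in a global fit.

5. Inspect the residuals across the spectrum for a delayed rise or a changing band shape. T2 could overlap a neighboring band, so add a third state only if it improves the fit reproducibly across scans.

6. If it does not, insert T2 with progressively longer fixed lifetimes and refit until the agreement becomes significantly worse. Quote that value as an upper limit, stating what you assumed about its spectrum and signal strength.

The missing band gives you no reason to book another probe source or a solution measurement. Just make clear that the evidence for passage through T2 comes from the calculations.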